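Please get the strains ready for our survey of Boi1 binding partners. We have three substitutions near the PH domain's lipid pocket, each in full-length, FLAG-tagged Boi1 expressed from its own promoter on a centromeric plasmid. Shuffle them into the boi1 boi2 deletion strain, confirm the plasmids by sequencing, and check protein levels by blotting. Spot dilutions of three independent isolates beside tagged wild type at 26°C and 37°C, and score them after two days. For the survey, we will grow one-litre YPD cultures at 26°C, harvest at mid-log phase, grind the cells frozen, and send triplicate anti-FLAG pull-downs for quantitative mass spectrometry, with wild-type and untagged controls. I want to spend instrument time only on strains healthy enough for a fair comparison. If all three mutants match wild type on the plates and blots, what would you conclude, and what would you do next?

Since the shuffle leaves each mutant as the cell's only Boi protein, normal growth would mean that each supports the essential function. My question is whether the plates could hide enough sickness to distort a pull-down. Two days at 26°C allows roughly twenty doublings, so a 10% slower strain would have about a quarter as many cells per colony, which I would probably see in the dilute spots. A defect of a few percent could escape me, but should matter little when every culture is harvested at mid-log phase. The survey also uses a temperature I will have tested directly, with 37°C as the harsher challenge.

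Growing a litre in YPD raises the possibility of plasmid loss. However, centromeric plasmids are lost at around a percent or a few per division, and cells left without Boi1 or Boi2 should stop multiplying, so they cannot take over. Extra plasmid copies could prop up a weak allele, but substantial compensation should show as extra protein on the blot. A suppressor is an unlikely explanation for three independent isolates all growing like wild type.

The substitutions might leave lipid binding intact, or other contacts might hold Boi1 at the bud despite a weakened pocket. Growth cannot distinguish these possibilities, so I could not claim that lipid binding is dispensable. Neither makes the comparison unfair, though. Partners can change without affecting growth, and healthy strains with equal bait levels are where such changes are easiest to interpret.

I would conclude that all three mutants are normally expressed and healthy enough under the survey conditions. I would take them all into the one-litre cultures and triplicate pull-downs as planned, alongside the wild-type and untagged controls.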